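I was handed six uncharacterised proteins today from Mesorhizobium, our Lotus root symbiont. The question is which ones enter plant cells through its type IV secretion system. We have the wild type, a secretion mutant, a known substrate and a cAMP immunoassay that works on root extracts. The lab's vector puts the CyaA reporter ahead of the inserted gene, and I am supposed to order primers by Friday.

Six constructs would be the easy order, since type IV signals usually lie at the C-terminus and our vector leaves that end free. But what would a negative mean? Some substrates are delivered efficiently only with CyaA on their C-terminus. The reporter might cover a signal or upset folding or chaperone binding, and a blot would not reveal any of that. Replicates would only repeat the bias. I also cannot let one candidate choose for the rest, because even proteins sharing a domain can prefer opposite ends.

So I need twelve constructs, and this is my plan.

1. I will make CyaA–candidate and candidate–CyaA for all six, using one promoter and backbone. Each fusion gets a stop codon only at its end, so the primers for candidate–CyaA must omit the native stop.
2. I will add CyaA alone and our known substrate in its validated orientation. Truncations can wait until I know which fusions travel.
3. I will confirm expression of every fusion, then inoculate roots with both wild type and mutant carrying each one.
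4. I will set background from uninoculated and reporter-only roots, and check that the known substrate's signal depends on secretion in the same assay.
5. I will score each orientation separately, since averaging could bury a real signal. One that is reproducibly above background and clearly falls in the mutant supports delivery.
6. If only one fusion is ready and it is negative, I will write "inconclusive" and finish its partner. Two expressed negatives with working controls become "translocation not detected", with orientations and harvest times listed.

The evidence for orientation effects is thin, so I cannot predict whether any of my six will show one. Comparing the pairs will tell me. Friday's order needs primers for both sets.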